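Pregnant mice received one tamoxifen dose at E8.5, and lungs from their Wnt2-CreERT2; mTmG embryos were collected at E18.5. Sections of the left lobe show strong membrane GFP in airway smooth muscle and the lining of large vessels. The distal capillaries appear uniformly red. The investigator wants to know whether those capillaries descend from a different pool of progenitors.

A descendant is green only if its reporter has recombined. Suppose N Wnt2-positive progenitors produce capillaries, and each recombines independently with probability p. The chance that none is marked is (1 − p)^N, which stays high whenever Np is well below one. Sectioning can then miss the few clones that do exist. Brightness never enters this expression, so vivid large vessels cannot validate empty capillaries.

Because p depends on the reporter, sometimes more than tenfold even within Rosa26, the remedy is to change reporters. With this driver, use the dimmer but more readily recombined R26R-EYFP.

Cross driver heterozygotes to EYFP/mTmG mice so that littermates share a dose. Measure labeled cells over live cells by flow cytometry, and take the EYFP-to-mTmG ratio within each of several litters. Stain thick sections with anti-GFP, then compare the share of labeled cells that are endomucin-positive and VWF-negative. Include tamoxifen-free controls and check driver expression at induction.

Expect labeled capillaries, because these progenitors do produce them. The size of the reporter gap is poorly established, so never use it to correct counts.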